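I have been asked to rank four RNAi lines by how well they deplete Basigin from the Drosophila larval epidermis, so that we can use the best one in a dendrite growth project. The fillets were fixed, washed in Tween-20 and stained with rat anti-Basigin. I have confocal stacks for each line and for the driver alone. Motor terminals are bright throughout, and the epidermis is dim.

Most people would start by dividing epidermal intensity by motor terminal intensity. That could leave me ranking background. When fixation comes first, this antibody can miss epidermal Basigin entirely while labeling neurons well, so those terminals offer no assurance. I cannot measure depletion until the driver-only epidermis gives a specific signal.

I need new larvae, and the primary must go on before the fixative. I will give live fillets 15 minutes at room temperature in antibody, initially 1:100 in detergent-free saline. After three 3-minute PBS rinses, they go straight into 4% paraformaldehyde for 18 minutes. Blocking, secondary and washes follow with about 0.3% Tween-20. This antibody reportedly needs Tween in place of Triton X-100, although Tween alone will not recover the epidermis.

Fixed-first and no-primary fillets will be imaged at the same settings. Because the evidence for this approach is qualitative and antibodies can cluster live proteins, I will check that control cell borders resemble a Basigin GFP trap. Then I can rank the lines, describing the result as loss of surface Basigin.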